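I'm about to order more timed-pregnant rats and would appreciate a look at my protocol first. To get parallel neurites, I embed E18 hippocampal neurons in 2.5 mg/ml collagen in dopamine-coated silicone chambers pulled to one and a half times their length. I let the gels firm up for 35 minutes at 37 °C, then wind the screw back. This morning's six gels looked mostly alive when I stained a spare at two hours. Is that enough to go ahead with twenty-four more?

Before scaling up, change the protocol so that you wind the screw back after about five minutes at room temperature. Relaxing the chamber around firm collagen can kill most neurons by day 3, although they look fine at two hours. Plan to replace this morning's gels. The same strain applied to partly liquid collagen preserves survival, so the timing is your main correction.

First, image labelled collagen from your current batch to find the earliest release that aligns well after short fibrils emerge. Then stretch your coated chambers by 30–40%, load the ice-cold, neutralized mixture at 2–4 million cells/ml, and release at that time. Incubate for 30 minutes at 37 °C before feeding.

Nobody has established how late you can safely release, so include unstretched gels and compare live/dead staining and metabolic activity on day 3. Score orientation at several depths as the mean of cos(2θ), with θ measured from the perpendicular to the pull. Cast the larger batch once survival resembles the controls and both fibrils and neurites score clearly above them.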